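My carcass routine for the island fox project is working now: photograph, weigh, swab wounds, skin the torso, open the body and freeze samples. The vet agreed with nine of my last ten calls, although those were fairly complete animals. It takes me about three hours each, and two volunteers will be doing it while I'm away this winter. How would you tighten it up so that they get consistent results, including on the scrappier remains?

The main change I'd make is to skin the whole animal, including the head, neck and legs. Killing wounds are often on the skull, neck or shoulders, and on scrappy remains the inside of the hide may be your best evidence. Nine out of ten is encouraging, but doesn't yet test poor carcasses or your volunteers.

I'd have them record observations and leave the cause of death to you or the vet, using a short illustrated checklist:

- Photograph the scene before touching anything, then both sides of the carcass with an ID label and scale. Record tracks, feathers, droppings and when the fox was last known alive.
- Before moving the head, note whether the jaws are closed, then check the mouth and throat with clean forceps. A fox that bites an attacking eagle may retain feathers after its wounds have been eaten. Photograph any in place and store them dry, apart from scene feathers, for identification, since they could be from prey or scavengers. An empty mouth excludes nothing.
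- Swab wounds before weighing or further handling, with fresh gloves. Take duplicates and a blank, and air dry them.
- Score decomposition and tick off the parts present. Mark weights from incomplete animals as partial.
- Photograph the flesh side of the whole hide. Map punctures, checking the upper neck and shoulders even if the skull is intact. Measure their spacing and note surrounding haemorrhage, which suggests injury in life.
- Record bones as intact, snipped or crushed, noting tooth marks, since feeding eagles can also sever ribs. Score body fat, using femur marrow when little else remains.
- Take the same prelabelled sample set each time. Put tissue slices about 5 mm thick from fresh animals into ten volumes of 10% buffered formalin, as freezing spoils histology. Freeze duplicates and keep all remains.

Every finding should have the options present, absent and cannot assess, so that missing tissue never reads as a negative.

Before leaving, have each volunteer do two or three carcasses with you, including a scrappy one, then score the same remains independently. Rewrite any item they disagree on, and have them send the vet photographs of their first few cases.

Allow four hours at first, with one cutting and one recording. If they're short of time or unsure, they can photograph, swab, double bag and freeze. A fresh, intact carcass or a cluster of deaths should mean refrigerating and calling the vet that day, because distemper or rabies could devastate an island population. Agree protective equipment and rabies vaccination with the vet beforehand.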